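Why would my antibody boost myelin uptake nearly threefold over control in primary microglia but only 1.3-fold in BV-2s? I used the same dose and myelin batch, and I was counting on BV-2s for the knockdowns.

Your BV-2s may already be eating near the assay's ceiling, leaving little room for stimulation. Look at the raw control values: if most untreated BV-2s are already myelin-positive, that is probably your answer. Try your current myelin dose, a third and a tenth, for 30 minutes, one hour and three hours. With pHrodo, continue to 24 hours, as BV-2 responses can emerge late. Aim for 20 to 30% positive controls, and measure intensity per cell too, since BV-2 proliferation distorts whole-well readings.

If your control is an IgM isotype, compare it with vehicle in both cell types before optimising. Control IgM can lower 24-hour myelin uptake, possibly more in primaries, which would inflate your threefold. This may depend on the product, so try a second nonbinding IgM if yours sits below vehicle.

The next possibility is that BV-2s have less of the antibody's target or its signalling partners. Stain both cell types for surface target side by side. If BV-2s are low, try an earlier passage, sort the high expressers or express the target stably. If levels are similar, titrate the antibody from about a third to ten times your current dose, with matched isotype.

Culture conditions could also contribute, particularly if the BV-2s are in 10% serum and the primaries aren't, because serum opsonises myelin and raises the baseline. Assay both in the same low-serum or serum-free medium, with BV-2s at about 60 to 70% confluence. An IgM may need complement, so give it 0.5% serum that hasn't been heat-inactivated.

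I'd do the staining and the myelin titration before starting any knockdowns, including cytochalasin D to establish how much signal is just binding. If you can get a reproducible twofold effect over vehicle, use the BV-2s and confirm the main hits in primaries. At 1.3-fold, a knockdown that halves the response leaves 1.15-fold, which will be hard to resolve.

If the window stays that narrow, work directly in primaries with self-delivering siRNA, or use Cas9 ribonucleoprotein electroporation in bone marrow macrophages once you've shown that they respond. Either way, give each knockdown its own vehicle and isotype controls so you can separate a lost antibody response from a general drop in phagocytosis.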